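Glance at a gel on which mouse and human chromosome-end fragments run together, and you'll say their telomeres match. You may be badly wrong. Mice have few cutting sites near their telomeres, so their fragments include much more ordinary DNA, all of which you have just called telomere.

Now take a gland's peptide genes, ranked by RNA reads. Some rank high because reads pile up in an untranslated tail, although little peptide is made. Nobody knows why they pile up. These cases have only their bookkeeping in common: the whole is reported as though it were one part.

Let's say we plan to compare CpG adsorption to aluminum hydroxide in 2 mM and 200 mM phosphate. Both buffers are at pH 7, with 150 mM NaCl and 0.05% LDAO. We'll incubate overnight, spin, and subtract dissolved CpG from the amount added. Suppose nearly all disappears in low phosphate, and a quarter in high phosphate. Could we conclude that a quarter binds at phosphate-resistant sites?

Missing CpG is our fragment length, or our read count, and adsorption is just one part of it. High phosphate turns this adjuvant negative, leaving CpG free in the detergent. And 0.05% LDAO can remove free CpG, seemingly by precipitation, even at neutral pH in physiological salt with nothing visible. Our resistant sites might not exist.

So suspect incompatibility first, and check, because other labs' results are mixed. In each phosphate buffer, process aluminum-free CpG with and without LDAO, and read supernatant A260 against matched blanks. You need both tubes, since a control containing detergent can itself be depleted. If recovery is incomplete, repeat the adsorption experiment without LDAO before assigning that quarter to the surface.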